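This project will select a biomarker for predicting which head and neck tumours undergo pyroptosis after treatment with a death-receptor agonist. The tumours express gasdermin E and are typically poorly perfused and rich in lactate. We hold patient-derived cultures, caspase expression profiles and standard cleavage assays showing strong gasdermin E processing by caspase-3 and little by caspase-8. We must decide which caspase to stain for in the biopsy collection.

The natural first choice is caspase-3, but that ranking could misclassify acidified tumours. Caspase-8 attacks the same Asp270 site markedly better at pH 6.5 than in standard buffer and may make caspase-3 dispensable. Because support for this is slim, we will verify it before choosing.

We will measure intracellular pH in treated cultures under tumour-like conditions. We will then repeat both digests at pH 7.4, 7.0, 6.5 and the measured value, including enzyme-free controls, and silence each caspase separately. A marker will advance if it cuts at the measured pH and its loss reduces pyroptosis.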